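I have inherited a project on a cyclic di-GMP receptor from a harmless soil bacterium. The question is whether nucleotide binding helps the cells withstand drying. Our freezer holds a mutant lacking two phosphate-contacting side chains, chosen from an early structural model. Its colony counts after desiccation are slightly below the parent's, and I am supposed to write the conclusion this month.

First I need to know whether this protein still binds, since its guanine contacts are untouched. The established ppGpp Site 1 mutant of E. coli polymerase also retains guanine recognition, and it makes a major route to damage survival look minor. That may not carry over, so I will check. Using our best structure of the active receptor, I will replace the base-recognition and packing residues along with one backbone contact. Then I will titrate wild-type, old and new proteins against labeled nucleotide. Mild drying sensitivity is informative only if binding has disappeared.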